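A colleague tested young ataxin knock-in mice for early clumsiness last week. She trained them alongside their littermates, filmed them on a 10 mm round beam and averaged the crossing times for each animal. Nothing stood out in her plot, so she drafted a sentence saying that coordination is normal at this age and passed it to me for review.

The plot supports only a statement about speed, because impaired mice can sometimes crawl as quickly as controls walk. She should relabel every video, blind, as a walk, a crawl (belly dragging or sides clasped) or a failure, then compare walks per attempt for each mouse before interpreting times or slips. She should also add 12, 8 and 6 mm beams, since differences may surface only at middling diameters or only at the smallest. Experience across labs is mixed, so she should time her own crawls against walks on each beam.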